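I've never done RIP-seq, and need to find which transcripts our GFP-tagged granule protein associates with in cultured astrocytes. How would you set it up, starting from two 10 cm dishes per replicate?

I'd do native RIP with GFP-Trap beads, using three replicates and GFP-only cells as controls.

1. Lyse both dishes in 1 ml cold 50 mM Tris pH 7.5, 150 mM NaCl, 2 mM MgCl2 and 0.5% NP-40 with RNase and protease inhibitors.
2. Clear at 2,000 g for 5 minutes, since hard spins pellet granules. Save 5% as input.
3. Rotate with 25 µl beads for two hours at 4 °C, then wash five times.
4. Extract with TRIzol and glycogen, then DNase-treat.
5. Sequence low-input, rRNA-depleted libraries to 30 million reads, and use DESeq2 to find enrichment over both input and GFP-only.

Pilot first with a GFP blot, including the pellet, and qPCR for a likely target. If complexes dissociate, crosslink with 0.1% formaldehyde for 10 minutes, reversing before extraction. For direct binding sites, choose eCLIP.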